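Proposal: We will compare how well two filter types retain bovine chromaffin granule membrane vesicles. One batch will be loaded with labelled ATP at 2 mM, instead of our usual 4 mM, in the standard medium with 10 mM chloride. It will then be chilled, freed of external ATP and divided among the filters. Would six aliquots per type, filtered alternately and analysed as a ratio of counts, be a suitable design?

Review: You change the substrate while keeping a more plentiful background salt, and such ingredients can restrain a reaction unnoticed. In these vesicles the chloride optimum falls as ATP falls, and excess chloride suppresses uptake despite a largely preserved potential. Comparisons of uptake therefore need chloride retuned, and inhibitory sulfate, phosphate and phosphoenolpyruvate excluded.

To bias your answer, however, loading would have to differ between the groups. Yours come from one pool, split after uptake ends, so any shortfall cancels in the ratio. Keep the medium. Six alternating aliquots each is reasonable, and you can report the background-corrected ratio with its confidence interval.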